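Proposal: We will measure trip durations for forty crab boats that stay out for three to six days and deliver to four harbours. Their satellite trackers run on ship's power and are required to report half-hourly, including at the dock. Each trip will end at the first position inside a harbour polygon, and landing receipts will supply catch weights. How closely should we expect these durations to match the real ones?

Review: Half-hourly sampling may look coarse, but it costs little on trips lasting days. My concern is that an event counts only if it leaves one particular trace. Real events without that trace are then rejected, all in the same direction. Prion testing has this problem: disease-associated protein is expected to shrink when digested, but on steel it can survive at full size, possibly because attachment shields it, and so be dismissed.

Your required trace is a position in harbour. A boat that stays silent throughout a delivery will seem never to have come home, giving too few trips and inflated durations. In trawl fleets, about one trip in eight can lack an in-port record at one end despite mandatory reporting. For crab boats this is only a suspicion, so first tabulate gaps near each harbour.

If they are appreciable, flagging them won't repair the trips. Calculate spare time as gap − (d1 + d2)/v, where d1 and d2 are distances to harbour before and after the gap and v is transit speed. Split when a boat vanishes inbound and returns outbound with time for a stop, tuning thresholds for each harbour on known trips. Corroborate with your receipts, then time arrival and departure by travel to and from the dock.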